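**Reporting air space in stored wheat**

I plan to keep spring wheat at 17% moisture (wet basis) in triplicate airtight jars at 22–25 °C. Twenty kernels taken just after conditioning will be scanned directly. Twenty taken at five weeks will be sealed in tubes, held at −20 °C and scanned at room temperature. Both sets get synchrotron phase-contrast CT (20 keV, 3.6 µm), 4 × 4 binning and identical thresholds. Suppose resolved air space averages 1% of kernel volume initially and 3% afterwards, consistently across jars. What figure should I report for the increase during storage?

The step your matching scans and replicate jars cannot check is the freezing, because only the five-week kernels go through it. If it opened cracks, every jar would show the same false increase. To explain your result, though, it would have to create voids amounting to about 2% of kernel volume.

That is unlikely at 17% moisture. Water at this level is associated with starch and protein and essentially does not form ice at −20 °C. Freezable water appears at roughly the mid-twenties in percent moisture. Even if a generous 2% of kernel mass froze, its 9% expansion would amount to only about 0.2% of kernel volume. Thermal contraction is also small and largely reversible, and sealed tubes limit drying and keep condensation off if you warm them before opening.

Could spoilage have made the kernels wet enough to freeze? Respiration does produce water, but an airtight jar limits the oxygen supply. Reaching the mid-twenties would take roughly 100 g of extra water per kilogram of grain, far more than the trapped oxygen could generate. A leaking jar or a condensation patch could produce some wet kernels, but that fits poorly with a consistent increase across jars.

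The other limit is resolution. If 3.6 µm is your unbinned pixel size, binning gives about 14.4 µm, so you will miss finer pores. Some of the gain could be existing gaps widening into view. That matters if you claim total porosity, but you are measuring resolved air space the same way in both sets.

I would report an increase of 2 percentage points of kernel volume, from 1% to 3%, in CT-resolved air space over five weeks, which is about threefold. Give the variation among jars, and state the effective voxel size and frozen holding step in the methods. No correction for freezing is warranted.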